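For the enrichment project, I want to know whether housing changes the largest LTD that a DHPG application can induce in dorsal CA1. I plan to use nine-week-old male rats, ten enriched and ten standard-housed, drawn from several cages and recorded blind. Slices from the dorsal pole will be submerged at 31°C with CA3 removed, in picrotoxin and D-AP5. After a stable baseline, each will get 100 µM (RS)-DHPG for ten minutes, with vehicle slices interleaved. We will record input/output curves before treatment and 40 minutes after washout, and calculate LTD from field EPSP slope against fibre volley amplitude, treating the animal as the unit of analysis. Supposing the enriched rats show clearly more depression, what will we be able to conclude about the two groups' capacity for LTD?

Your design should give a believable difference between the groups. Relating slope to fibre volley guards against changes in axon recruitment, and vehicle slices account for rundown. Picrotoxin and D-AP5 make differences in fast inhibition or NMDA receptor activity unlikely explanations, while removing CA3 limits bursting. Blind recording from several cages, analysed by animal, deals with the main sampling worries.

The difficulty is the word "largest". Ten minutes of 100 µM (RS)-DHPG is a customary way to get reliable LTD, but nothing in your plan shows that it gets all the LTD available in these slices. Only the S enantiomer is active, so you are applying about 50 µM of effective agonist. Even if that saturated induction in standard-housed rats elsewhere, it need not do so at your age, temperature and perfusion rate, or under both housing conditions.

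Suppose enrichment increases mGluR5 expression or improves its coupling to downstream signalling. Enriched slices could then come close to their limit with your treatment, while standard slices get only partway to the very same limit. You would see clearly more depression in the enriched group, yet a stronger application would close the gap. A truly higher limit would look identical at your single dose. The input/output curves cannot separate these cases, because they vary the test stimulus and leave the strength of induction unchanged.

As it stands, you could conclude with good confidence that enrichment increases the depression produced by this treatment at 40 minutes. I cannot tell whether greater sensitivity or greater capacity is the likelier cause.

To separate them, how much stronger would the treatment have to be? Suppose 100 µM gives half the available LTD. On a simple saturation curve, doubling it would bring you only to two thirds, and scatter between slices could make that small gain look like a plateau. Ten times as much would give about 91 percent, and thirty times about 97. To cover that possibility, the series has to reach millimolar concentrations.

I would therefore hold the application at ten minutes and test roughly threefold steps from 30 µM to 3 mM, one concentration per slice, in both housing groups with vehicle interleaved. At the top concentrations, check that fibre volleys stay stable and that blocking mGlu1 and mGlu5 prevents the depression, so that nonspecific effects don't pass for LTD.

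Compare fitted maxima only once the two highest concentrations agree within each group. A deeper enriched plateau would mean greater capacity, whereas a shared plateau reached with less drug would mean greater sensitivity.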